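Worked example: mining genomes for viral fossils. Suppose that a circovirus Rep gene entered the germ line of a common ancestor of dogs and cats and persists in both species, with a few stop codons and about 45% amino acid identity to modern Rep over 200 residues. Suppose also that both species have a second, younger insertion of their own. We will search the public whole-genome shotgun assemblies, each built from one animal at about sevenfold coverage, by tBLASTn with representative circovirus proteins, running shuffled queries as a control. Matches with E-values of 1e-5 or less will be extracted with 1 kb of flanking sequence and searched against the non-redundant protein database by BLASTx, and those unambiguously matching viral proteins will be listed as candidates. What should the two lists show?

Let's follow the old Rep gene from its arrival in the germ line. It is copied as ordinary chromosomal DNA, collects substitutions and a few stops, and passes into both dogs and cats. Eventually it is extracted, sheared, sequenced and assembled, and none of those steps cares whether it still encodes a working protein.

Can we still recognise it when we search? tBLASTn translates all six frames and can align across stop codons. At 45% identity over 200 residues, we would expect an E-value of very roughly 1e-30 or better, far beyond our cutoff. Even if a frameshift split the match in two, each half should pass. The younger insertions have had less time to decay, so they should also be found, provided they retain a reasonable stretch of viral coding sequence.

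Could our molecule drop out along the way? At sevenfold coverage, random sampling misses roughly 0.1% of bases. Cloning bias and repeats make real gaps commoner, perhaps several percent, but losing any particular short locus remains unlikely.

Now let's follow a free circovirus genome that happens to be in the sampled animal. It could be cloned and joined to host DNA, and it would pass both BLAST searches. However, that needs viral DNA in the preparation plus a false junction surviving assembly, where several independent reads normally support the true sequence. It would also tend to look intact and modern. It could hardly produce a decayed copy with matching flanks in two separately sequenced species. For the younger copies, we can check that independent reads span both junctions.

So we expect each list to contain two candidate loci, once overlapping hits are merged, with BLASTx matching them to circovirus proteins and the shuffled queries giving essentially nothing. One locus will be the shared ancient Rep, with orthologous flanks and possibly shared disabling mutations. The other will be specific to that species, with an empty site at the corresponding position in the other genome.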